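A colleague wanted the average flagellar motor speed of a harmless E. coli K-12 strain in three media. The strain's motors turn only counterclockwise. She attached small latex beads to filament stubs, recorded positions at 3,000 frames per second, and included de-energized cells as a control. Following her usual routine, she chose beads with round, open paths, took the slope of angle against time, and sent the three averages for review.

These averages describe the chosen beads and may understate the population's speed. A bead spinning close to its axis looks like a blob, so the routine could have rejected most working motors. Open paths can also belong to slower rotors. How much that matters for flagellar motors is uncertain and should be checked in these recordings.

Running the rejected beads through the same script would not settle it, because noise near the orbit's center makes the angle slip by whole turns.

She should return to all single-bead tracks and calculate the two-sided power spectrum of x + iy. With F denoting power in the running direction and R its mirror image, the selection score is sum(F − R)/sum(F + R). The sums end at 1,500 Hz and begin at the lower of 10 Hz and 5% of typical speed. She can start at a score of 0.15 and raise it until de-energized cells almost never qualify. Speed should then come from the center of a Gaussian fitted to F − R over an uninterrupted run. Comparing these speeds between her original picks and the newly admitted rotors will show any selection bias in each medium.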